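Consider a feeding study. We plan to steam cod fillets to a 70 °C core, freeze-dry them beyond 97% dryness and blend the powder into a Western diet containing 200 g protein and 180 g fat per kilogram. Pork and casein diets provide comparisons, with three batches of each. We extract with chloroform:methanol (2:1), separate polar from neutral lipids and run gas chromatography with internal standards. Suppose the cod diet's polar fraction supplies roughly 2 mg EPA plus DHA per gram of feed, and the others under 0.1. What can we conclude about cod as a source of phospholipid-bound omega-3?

If this conclusion turned out wrong despite good standards and consistent batches, I would look at what happened before extraction. Could steaming have oxidised the EPA and DHA? A 70 °C core in moist heat is mild, and a rough balance argues against much loss. Supplying 200 g of protein takes about 1.1 kg of fresh cod, which at roughly 2 to 3 g of EPA plus DHA per kilogram gives 2 to 3 mg per gram of feed. Finding 2 mg in the finished diet means that most survived, and oxidation could not have created the contrast with pork and casein anyway.

I also wonder whether polar really means phospholipid. Cod phospholipids can hydrolyse during frozen storage, and if the released fatty acids entered the polar fraction, gas chromatography could count them as bound. But that would need both extensive hydrolysis and substantial carryover, whereas the usual separations put free fatty acids with the neutral lipids or in their own fraction. Cod muscle stores very little triglyceride and its lipid is mostly membrane phospholipid, so the polar fraction is exactly where I would expect its omega-3.

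I would conclude that steamed, freeze-dried cod is a real source of phospholipid-bound EPA and DHA, supplying about 2 g per kilogram of feed, at least twenty times as much as either comparison diet. That is about 1% of the total dietary fat. Whether it causes any difference in the animals is a separate question, since the protein sources differ in other ways too.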